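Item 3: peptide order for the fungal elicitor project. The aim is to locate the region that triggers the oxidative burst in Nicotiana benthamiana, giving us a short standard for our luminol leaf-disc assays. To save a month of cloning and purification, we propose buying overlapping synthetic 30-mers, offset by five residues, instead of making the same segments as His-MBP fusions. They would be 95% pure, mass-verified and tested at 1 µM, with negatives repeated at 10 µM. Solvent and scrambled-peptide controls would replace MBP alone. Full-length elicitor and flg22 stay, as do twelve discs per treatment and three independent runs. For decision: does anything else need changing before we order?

Thirty-residue peptides offset by five contain every linear stretch of up to 26 residues, so a short epitope is unlikely to fall between them. A folded epitope could be missed, but the same segments on MBP would share that weakness. Counterions at these dilutions are minor, and solvent is controlled.

How does the dose compare with the assay's sensitivity? N. benthamiana can respond to flg22 at around a nanomolar, a thousandth of the screening concentration and a ten-thousandth of the repeat concentration. Contamination at 0.1 or 0.01 percent could therefore produce a burst. A 95 percent purity specification allows tens to hundreds of times that much impurity, and routine mass verification only confirms the main product.

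Is there a route for such contamination? Most impurities are harmless relatives of the intended sequence, but flg22 is a common custom order, and suppliers reuse synthesis and purification equipment. Carryover is a real risk, especially if our own flg22 is made alongside the series.

Would the controls expose it? Solvent never passes through that equipment, and a scrambled peptide is a separate preparation that may escape contamination. Twelve discs and three runs would faithfully reproduce the activity of a tainted vial. Even overlapping hits could mislead, since neighbouring peptides may be purified consecutively on one column. We could then adopt a standard that actually reports flagellin perception.

The distinction is cheap to make, because a true fungal epitope should not need the flagellin receptor FLS2, and only the hits need testing. That preserves most of the month saved.

Order the peptides, with two additions. Ask the supplier to keep them apart from flg22 and other elicitor peptides, including using a fresh purification column. Then test the hits in FLS2-knockout or silenced leaves in which flg22 gives no burst and the full-length elicitor still does. A peptide that stays active can become the standard, while one that loses activity should be treated as contaminated and remade elsewhere before it counts in the map.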